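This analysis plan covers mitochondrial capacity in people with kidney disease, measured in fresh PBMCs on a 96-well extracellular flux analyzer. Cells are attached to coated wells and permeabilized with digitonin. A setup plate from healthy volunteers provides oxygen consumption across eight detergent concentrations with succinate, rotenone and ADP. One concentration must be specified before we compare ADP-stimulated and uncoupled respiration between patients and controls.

We will not adopt the concentration giving the highest setup rate, because PBMCs respond biphasically and that dose suppresses uncoupled respiration. Healthy control wells will receive single lower doses with saturating complex I and II substrates, followed by ADP (P), optimized FCCP (E), and rotenone with antimycin A for background subtraction. We will select the dose with E/P nearest 1 while both rates stay high. Underdosing underestimates P, whereas overdosing reduces E and then both. Supporting evidence is limited and comes from chambers, so we will confirm the selection on another plate.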